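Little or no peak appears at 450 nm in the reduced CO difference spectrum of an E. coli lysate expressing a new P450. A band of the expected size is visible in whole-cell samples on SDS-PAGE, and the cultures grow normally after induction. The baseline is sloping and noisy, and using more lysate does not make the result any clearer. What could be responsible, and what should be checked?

The likeliest explanation is that there is little soluble, heme-loaded P450, with light scattering hiding whatever is present. A whole-cell band says nothing about folding, and adding lysate increases turbidity along with signal. Check these in order, ideally alongside a known P450.

1. Fix the scattering first. Spin at 20,000 g or more for 30 minutes, record the reduced sample as the baseline, then add CO and scan from 400 to 500 nm. Using 91 per mM per cm for A450 minus A490, 0.1 µM enzyme gives only 0.009 absorbance. If the protein is tagged, a small nickel purification will concentrate and clarify it.

2. Run supernatant and pellet on a gel. Protein in a low-speed pellet suggests inclusion bodies, so try 18 to 25 °C, 0.1 mM IPTG and GroEL/ES coexpression. A eukaryotic P450 may be in the membranes, which should be collected at 100,000 g and assayed with 20% glycerol and a mild detergent.

3. Suspect missing heme if the protein is soluble but pale or colorless when concentrated. Add 0.5 mM aminolevulinic acid and about 0.1 mM iron salt at induction. Expression can still outrun heme supply, so if loading stays low, try incubating cleared lysate for 16 hours with 0.02 mg hemin per mg total protein. CYP152 enzymes can take up heme after lysis, but other families may not, so test a small portion against an untreated one for 450 nm signal and activity. Spin and purify both before measuring, since free hemin distorts the spectrum.

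4. Test the reagents. Dithionite deteriorates with moisture, so use a few grains from a good bottle in 100 mM phosphate, pH 7.4. Bubble CO gently for 30 to 60 seconds in a hood and rescan over 15 minutes, since some P450s reduce slowly. Adding substrate can help, as can adding CO before dithionite.

5. Look at 420 nm. A peak well above the empty-vector control suggests inactive P420, which calls for gentler lysis, glycerol and cooler expression.

The quickest way to separate these is to spike the known P450 into your lysate while the gel runs. If it shows in buffer but not lysate, the sample is interfering. Failure in both implicates the reagents or instrument, and success in both points to your protein. If better expression conditions do not help, verify the construct and try an altered N-terminus, a solubility fusion or a homolog.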